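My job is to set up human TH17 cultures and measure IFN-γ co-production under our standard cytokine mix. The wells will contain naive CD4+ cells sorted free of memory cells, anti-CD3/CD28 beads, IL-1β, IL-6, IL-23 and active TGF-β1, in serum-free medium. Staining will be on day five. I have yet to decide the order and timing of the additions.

Carried-over memory cells could supply IFN-γ, but the sort removes them. Timing gives me more pause, because cells can choose a fate before a slowly generated cue reaches them. Curdlan-treated dendritic cells induce mostly co-producers after 3 h of priming and few after 48 h, probably because they are slow to activate TGF-β. With those, I would compare both times and try adding the active cytokine.

That problem requires a cue that something in the well must first prepare. I have no dendritic cells, and my TGF-β1 is active as it leaves the pipette, so there is nothing to wait for. I will make up the complete cytokine medium, resuspend the T cells in it, and add the beads straight away.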